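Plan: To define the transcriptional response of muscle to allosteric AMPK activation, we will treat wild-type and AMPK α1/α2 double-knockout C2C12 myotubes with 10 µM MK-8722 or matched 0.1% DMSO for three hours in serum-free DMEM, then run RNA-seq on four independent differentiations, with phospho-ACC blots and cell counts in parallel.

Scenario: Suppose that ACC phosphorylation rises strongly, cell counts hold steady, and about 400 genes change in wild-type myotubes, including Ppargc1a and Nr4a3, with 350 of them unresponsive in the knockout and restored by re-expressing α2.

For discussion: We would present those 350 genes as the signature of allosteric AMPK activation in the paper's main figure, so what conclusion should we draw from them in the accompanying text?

The knockout and rescue make a strong case that these 350 genes need AMPK to respond. A drug effect that bypassed the kinase should persist in the knockout, while an unrelated quirk of that cell line should not be repaired by α2. Serum withdrawal and DMSO are matched, steady counts argue against cell loss, and phospho-ACC shows that the pathway was engaged.

The word allosteric asks more of our data. MK-8722 binds AMPK directly, at the pocket between the α and β subunits, but we have not shown that this is its only route to the kinase in our cultures. We are using 10 µM, far above what the purified enzyme needs, with no serum protein to bind the compound. If that exposure also impaired mitochondrial ATP production, rising AMP and ADP would activate AMPK through the γ subunit. That response would also raise phospho-ACC, disappear in the knockout and return with α2. Removing the catalytic subunits abolishes both routes, so it cannot tell them apart.

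Our other observations don't separate them either. Myotubes can withstand three hours of energy stress without dying, and Ppargc1a and Nr4a3 are plausible responders in either case. The remaining 50 genes might reflect another drug action, though they could just as well have missed our statistical cutoffs. We think direct activation probably accounts for most of the response, but that confidence comes from the compound's pharmacology, whereas our confidence in AMPK dependence comes from this experiment. Because the main figure would name the mechanism, the gap is worth one small measurement.

We should write that the 350 genes define an AMPK-dependent transcriptional response to MK-8722 in C2C12 myotubes, and that α2 is sufficient to restore it. Before putting allosteric in the figure title, we should measure AMP, ADP and ATP in wild-type myotubes during the same treatment, with a mitochondrial inhibitor as a positive control. If the ratios hold steady with MK-8722, the label is reasonable, and until then we should use the narrower wording.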